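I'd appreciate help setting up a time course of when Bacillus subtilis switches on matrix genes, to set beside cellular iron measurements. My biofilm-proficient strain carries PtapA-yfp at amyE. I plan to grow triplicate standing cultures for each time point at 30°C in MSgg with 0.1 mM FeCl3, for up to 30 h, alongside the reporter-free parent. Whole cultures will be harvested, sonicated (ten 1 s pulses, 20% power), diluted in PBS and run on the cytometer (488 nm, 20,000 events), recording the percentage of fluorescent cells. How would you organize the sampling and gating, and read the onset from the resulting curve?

My first thought is whether each event will be one cell, because matrix producers form chains and clumps. Brief sonication is normally adequate for this, and the onset occurs before the pellicle is toughest. Substantial residual clumping would distort late percentages more than the timing, so I'd just inspect an early and a late sample under the microscope.

I also wonder about iron phosphate particles in MSgg, which could count as negative events when cells are scarce. They should matter little once the culture grows, and sterile medium processed identically will show where to exclude them. For the iron measurements, I'd use an unsonicated aliquot or sister culture, washed with a chelator.

Then there is YFP's persistence. Maturation delays detection by roughly tens of minutes, which is small on this timescale, but stability means that late positives need not still be transcribing. That barely affects onset.

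I'd therefore go ahead, starting all cultures from one exponential preculture and sampling at zero, every three hours, and every one to two hours from roughly 10 to 22 h, noting density and pellicle appearance. I'd gate cells by scatter and pulse width, then set positivity at the 99.5th percentile of the age-matched parent. I expect a low baseline, a rise around or shortly before visible pellicle formation, and a plateau below 100%, since only a subpopulation makes matrix. I'd report onset as the first sustained rise above baseline, alongside the half-maximal time, and compare both with iron per cell.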